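A slower band on a blot marks phosphorylated Chk1 in damaged fission yeast. A weakly phosphorylated mutant may show no such band, even beside a clear wild-type one, until enrichment and a phospho-specific antibody expose the modification.

In Chlamydia, tryptophan-free medium switches on starvation genes, yet can fail to cause the loss of downstream transcript that one gene shows under harsher deprivation. That loss probably needs a deeper shortage. In each case, one response is wrongly trusted to validate a negative for another.

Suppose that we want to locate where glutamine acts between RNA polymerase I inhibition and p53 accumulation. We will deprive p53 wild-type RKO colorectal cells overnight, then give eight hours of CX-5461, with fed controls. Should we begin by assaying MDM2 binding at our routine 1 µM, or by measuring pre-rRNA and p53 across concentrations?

A setting proved on the control may leave a less sensitive sample at background.

| Case | Reassuring response | Missed capacity |
|---|---|---|
| Yeast | Wild-type shift | Mutant phosphorylation |
| Chlamydia | Starvation genes | Transcript loss |
| RKO | p53 rise when fed | Possible rise when deprived |

Unchanged MDM2 binding could therefore be mistaken for the site of a block. As with Chlamydia, it is the treatment that needs strengthening.

**What to do:** Begin with concentrations. Without glutamine, 1 µM can fail even to deplete pre-rRNA, for unknown reasons, while about 10 µM can restore both depletion and p53 induction. Run vehicle, 1, 3 and 10 µM, normalising within each medium. Pursue a downstream block only where pre-rRNA drops and p53 stays flat.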